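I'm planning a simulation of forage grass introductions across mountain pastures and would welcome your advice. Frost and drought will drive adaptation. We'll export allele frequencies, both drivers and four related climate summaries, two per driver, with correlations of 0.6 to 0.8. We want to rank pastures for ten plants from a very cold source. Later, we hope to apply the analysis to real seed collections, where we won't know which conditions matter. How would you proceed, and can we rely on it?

Estimate each climate variable's effects separately, then combine them into one geometric genomic offset. The customary single model predicts establishment less well when drivers and correlated proxies are mixed in simulated mountain landscapes.

Use every SNP whose minor allele frequency exceeds 1%, and select K from a genetic principal component analysis. Fit a K-factor latent factor mixed model to each scaled variable, and assemble the effects as columns of B. With L SNPs and a vector d of equally scaled pasture-to-source differences, the offset is dᵀBᵀBd/L. Lower is better.

Is success guaranteed? No. Your simulation matches the conditions where separate fitting helps, so expect a gain there. That gain hasn't been established for real collections, or when the true drivers are absent, as they probably often are.

Use separate fits for the simulation. For the real seed, also calculate offsets from a joint fit of the environmental principal components covering 95% of variance, as a comparison rather than a cure. Report both rankings, mark disagreements as unresolved, and shortlist pastures that both favor.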